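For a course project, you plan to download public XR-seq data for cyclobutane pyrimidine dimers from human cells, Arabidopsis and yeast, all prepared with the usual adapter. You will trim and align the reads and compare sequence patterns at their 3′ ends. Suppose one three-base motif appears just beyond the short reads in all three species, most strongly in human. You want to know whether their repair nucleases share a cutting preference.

**What should you rule out before claiming conservation?**

Check whether the motif is the beginning of the 3′ adapter. That triplet is strongly overrepresented after short human reads, and more weakly in Arabidopsis and yeast. It probably arises when mispriming causes insert bases to be trimmed as adapter. A shared protocol can therefore resemble shared biology, even among flawless alignments.

**How should you prepare the three datasets?**

Using each species' reference, obtain the three bases immediately downstream of every read on its own strand. Discard reads whose downstream triplet matches the adapter's first three bases. Do this at every length, because a size threshold cannot cleanly divide shortened reads from real fragments. Chance matches disappear too, so impose the same exclusion on each genome's background sites.

**What if the motif's first two bases remain enriched in the human data?**

That is expected, because the cleanup is substantial but incomplete, and the remnant is poor evidence of nuclease preference. A two-base rule would remove many more reads and achieve little. Keep the three-base rule and compare the species using the reads that pass.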